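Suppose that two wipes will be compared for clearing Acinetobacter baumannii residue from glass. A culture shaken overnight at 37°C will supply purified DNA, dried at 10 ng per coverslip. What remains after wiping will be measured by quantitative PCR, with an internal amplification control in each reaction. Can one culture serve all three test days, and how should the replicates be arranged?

Wipe chemicals could inhibit the PCR, but the internal control would expose that. A subtler concern is that a single growth history underlies every measurement, and such histories can shape later responses. Rat fat taken from fasted donors, for instance, fails to show a normal response to angiotensin II many hours later in culture.

Such carryover requires living material. When live A. baumannii must colonise glass, static starters give much more biofilm than shaken ones at the same OD, so a heavy film calls for an unshaken starter. Here no cell reaches the coverslip, and the pipette sets the load.

One shaken culture is therefore enough. Freeze its DNA in aliquots, and test both wipes and unwiped controls on several coverslips each day. Treat coverslips as replicates and days as blocks.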